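Why should a good reagent fail when its target is present? Electron microscopists locate proteins using antibodies attached to gold beads. These can label cell surfaces well yet barely mark a protein in the kidney's dense basement membrane, where fluorescence finds it easily. The bulky beads probably have trouble entering the mesh.

Pharmacologists test antibiotics against bacteria on catheter pieces implanted under rodent skin. An active drug can appear useless if the tubes are left whole, probably because host tissue plugs them and keeps it out. In both cases, surrounding material seems to separate agent from target, and the weak response gets blamed on the target.

**Worked case**

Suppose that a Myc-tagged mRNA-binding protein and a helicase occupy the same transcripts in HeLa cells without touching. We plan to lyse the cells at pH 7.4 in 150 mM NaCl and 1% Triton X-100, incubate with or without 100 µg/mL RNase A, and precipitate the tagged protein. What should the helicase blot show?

Here too, an added agent must get inside a structure before it can act. RNase corresponds to the gold or the drug, and the connecting RNA to their targets. The proteins packed around the transcript are the probable counterpart of the mesh or plug. If the RNA is exposed, the helicase band will fade. If it is buried, the band may persist and falsely suggest an RNA-independent interaction.

The second outcome is a real possibility, although its frequency is unknown: some such particles resist this dose at 150 mM NaCl. Unlike a tube, they cannot be slit open, but high salt can make them digestible.

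Run the digestion at 450 and 600 mM as well. For 900 µL of lysate in a final 1 mL, add 63 or 93 µL of 5 M NaCl, and prepare a no-RNase tube at all three concentrations. With a protected bridge, expect helicase per unit of bait to fall in the high-salt digest while holding in its control. If salt alone removes it, try an intermediate concentration.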